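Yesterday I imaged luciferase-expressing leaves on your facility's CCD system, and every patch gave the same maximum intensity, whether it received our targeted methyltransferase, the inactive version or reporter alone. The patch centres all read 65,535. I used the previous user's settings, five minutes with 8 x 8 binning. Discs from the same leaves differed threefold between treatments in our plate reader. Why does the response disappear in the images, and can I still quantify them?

The images are saturated. A value of 65,535 is the maximum a 16-bit camera can record, so everything brighter reads the same. Five minutes with 8 x 8 binning collected too much light for your samples.

You can't quantify those patches, because the clipped signal is lost, and measuring only their edges would be misleading. Keep the images to show where expression occurred, and use the plate reader's threefold difference, provided those readings were within its linear range. Do check whether the software also saved a shorter exposure.

For your next session:

- Apply luciferin evenly, typically at 1 mM with 0.01% Triton X-100, and leave the leaves in the dark for five to ten minutes. Keep this interval consistent.
- Start at ten seconds with 2 x 2 binning, which gives roughly 500 times less signal per pixel. Bracket with 1, 30 and 60 seconds.
- Choose settings that put your brightest patch, probably reporter alone, at about 30,000 to 45,000 counts, then keep them for all treatments. If one second still saturates, remove the binning or close the aperture.
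- Measure equal-sized regions in the raw files, subtract background and compare treatments within each leaf.

If the leaves are still fresh and enough of each patch remains, reapply luciferin today to find your settings before the next batch.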